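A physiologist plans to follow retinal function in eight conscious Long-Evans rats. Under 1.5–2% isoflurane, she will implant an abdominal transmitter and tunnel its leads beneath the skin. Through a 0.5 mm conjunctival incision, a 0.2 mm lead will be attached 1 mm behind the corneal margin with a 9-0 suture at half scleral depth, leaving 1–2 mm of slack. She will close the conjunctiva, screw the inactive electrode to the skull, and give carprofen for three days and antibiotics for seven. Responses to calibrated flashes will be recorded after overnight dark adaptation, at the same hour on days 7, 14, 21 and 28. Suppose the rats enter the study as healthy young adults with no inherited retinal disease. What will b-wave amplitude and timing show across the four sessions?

From the rat's side, the main disturbance comes early, with anaesthesia, a small conjunctival wound and a few days of soreness. Isoflurane clears long before day 7. Lingering inflammation or traction could depress the response, but would have to disturb much of the retina or cloud the optics. A partial-thickness suture near the limbus leaves the globe sealed, and the slack allows eye movement, so injury on that scale is unlikely.

Healing tissue around the lead could also alter signal pickup. However, the contact is fixed to the sclera, the reference is fixed to the skull, and modest changes in contact resistance matter little to a high-impedance amplifier. A detached lead would show as an abrupt loss or noise in one animal.

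At each session, the retina is fully dark-adapted, at the same circadian phase and free of anaesthetic. Three weeks brings negligible ageing in a healthy, pigmented young adult.

The b-wave amplitude and implicit time should therefore remain essentially stable across days 7, 14, 21 and 28 at each flash strength. Ordinary session-to-session scatter will be greater for amplitude than for timing, with no systematic decline or delay.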